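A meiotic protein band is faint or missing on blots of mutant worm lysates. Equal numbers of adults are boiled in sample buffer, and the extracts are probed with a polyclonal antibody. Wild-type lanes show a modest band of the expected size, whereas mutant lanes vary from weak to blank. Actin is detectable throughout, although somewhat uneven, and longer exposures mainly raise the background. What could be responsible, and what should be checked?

My first suspicion is that the mutants contain less meiotic tissue, with uneven loading pushing an already modest band below detection. Equal numbers of adults need not contain equal amounts of germline, and actin comes largely from the soma. The blot cannot yet show that the protein itself is specifically reduced.

Start by DAPI staining worms from the population you lyse, comparing gonad size and the extent of the transition zone and pachytene. Pick L4s and harvest 24 hours later at 20°C, allowing for any mutant delay, and confirm homozygosity if the strain is balanced, since stray heterozygotes could explain occasional weak bands. Reprobe for a germline protein such as PGL-1 and an independent meiotic protein such as HTP-3. If these fall with your target, tissue loss is the likely explanation.

Next comes inconsistent extraction or transfer, which the uneven actin hints at. Try 50 to 100 washed adults per lane in a fixed small volume, freeze them in sample buffer with fresh reducing agent, heat at 95°C for 5 to 10 minutes, and sonicate if viscous. Check the membrane with a total protein stain. Run wild type at full, half and quarter loads, because if the half load vanishes, a blank mutant lane could mean only a twofold drop. Antibody titration, affinity purification or preadsorption against null worm powder will help more than longer exposures. A null or RNAi lane will confirm that the band is your protein.

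A real reduction becomes likely if the target falls while the other meiotic markers hold steady across three independent preparations. RT-qPCR normalised to germline transcripts then helps separate reduced mRNA from poor translation or protein instability. If the mutation lies in the target gene, check whether it removes the immunogen region or predicts a shorter product.

Should the blot remain marginal, immunostain dissected gonads of both genotypes on one slide and compare nuclei at the same stage, or use an endogenous epitope tag.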